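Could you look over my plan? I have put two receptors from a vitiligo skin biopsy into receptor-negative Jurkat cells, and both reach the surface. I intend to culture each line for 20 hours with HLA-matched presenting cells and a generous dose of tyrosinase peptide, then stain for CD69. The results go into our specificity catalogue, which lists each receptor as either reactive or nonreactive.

Keep your 20-hour incubation. Overnight culture causes trouble when you compare sensitivities, because a weaker receptor can reach the same CD69 plateau as a stronger one, and that calls for reading at about 4 hours. Your catalogue asks only whether each receptor responds, so extra time for a weak responder does no harm.

Run triplicates with vehicle-treated presenting cells, receptor-negative Jurkats and anti-CD3 as controls. Gate on live Jurkats, and enter a receptor as reactive if peptide raises CD69 clearly above both negative controls.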